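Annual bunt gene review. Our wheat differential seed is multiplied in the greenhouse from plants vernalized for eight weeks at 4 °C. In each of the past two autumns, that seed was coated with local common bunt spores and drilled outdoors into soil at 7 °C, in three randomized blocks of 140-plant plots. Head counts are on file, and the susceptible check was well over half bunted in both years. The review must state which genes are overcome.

The usual first move is to apply the 10% cutoff, and here it is correct.

1. Confirm where the inoculated plants grew. Prolonged chilling followed by indoor growth can inflate bunt, but only the uninoculated parent plants received that treatment. The tested plants grew outside.
2. Calculate 100 × bunted heads / total heads for each line and year. The heavily infected check makes passes credible.
3. List genes above 10% in both years as overcome, and keep those consistently at or below it, because these are repeated field results.
4. Resow borderline or conflicting lines outdoors, since seasons vary.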